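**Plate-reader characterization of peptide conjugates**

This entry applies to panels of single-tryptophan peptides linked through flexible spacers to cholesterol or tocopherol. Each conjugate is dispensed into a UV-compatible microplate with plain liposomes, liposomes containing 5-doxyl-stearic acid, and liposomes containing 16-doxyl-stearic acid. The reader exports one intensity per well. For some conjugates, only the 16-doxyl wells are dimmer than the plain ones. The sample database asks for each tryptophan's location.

Enter "depth not determined" for those conjugates, and assign location from a follow-up plate measuring accessibility, emission and binding. Choosing the dimmest well can misplace a surface residue by 1–2 nm, probably because the 16-doxyl group loops back to the interface. Buried residues generally lose signal with both labels.

1. **Run an acrylamide series with and without liposomes.** Excite at 290 nm, subtract matched blanks and correct for acrylamide absorbance. Fit I₀/I = 1 + Ksv[Q], where I₀ is the quencher-free signal and I is the signal at concentration [Q]. This step matters most, because burial sharply restricts access from water. Surface residues tend to retain upward of about 60% of their buffer Ksv.

2. **Repeat with untagged peptide.** Even without binding, Ksv can decline by around 30%, so modest decreases do not establish insertion.

3. **Scan emission in quencher-free wells.** Insertion typically raises intensity and shortens the peak wavelength. A maximum around 350 nm, unchanged intensity or a red shift points to water contact. Anchoring can increase exposure by dispersing aggregates in which tags shielded the residue.

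4. **Test attachment in separate wells.** Unbound conjugate also appears exposed. Using di-8-ANEPPS liposomes, read 670 nm emission and divide the signal excited at 455 nm by that at 525 nm to obtain R. Fit R/R₀ = 1 + A[P]/(Kd + [P]). Here R₀ is the ratio without peptide, [P] is peptide concentration, A is the fractional change at saturation, and Kd is the apparent dissociation constant.

5. **Verify doxyl incorporation.** The looping explanation is inferred and leaves the missing 5-doxyl response partly unexplained.

6. **Classify each conjugate individually.** Record bound, accessible ones as "anchor inserted, tryptophan at headgroups." Reserve "buried" for strong protection with corresponding spectral changes. The evidence covers just one PEG-linked peptide family in POPC, and hydrophobic peptides or tryptophans adjoining the anchor may really insert. Calculate depth conventionally when both labels quench and the other readings support insertion.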